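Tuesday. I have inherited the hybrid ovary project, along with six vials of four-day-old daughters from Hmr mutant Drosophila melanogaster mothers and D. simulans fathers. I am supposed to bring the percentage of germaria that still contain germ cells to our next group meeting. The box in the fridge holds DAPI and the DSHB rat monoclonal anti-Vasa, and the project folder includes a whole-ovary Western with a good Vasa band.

Whose Vasa would I be seeing? That monoclonal detects the melanogaster protein and misses the simulans one. My flies have both genes, but in such hybrids only simulans Vasa has been detectable up through stage 3. I could therefore call nearly every occupied germarium empty. The Western is no comfort, because older chambers could supply the band.

So my first job is to borrow a rabbit polyclonal and make sure it lights up germaria from each parent species. I'll try 1:500 after 30 minutes in 3.7% formaldehyde, then set the gain on hybrid germaria in case they are dim.

The late onset of melanogaster Vasa is thinly documented, and my stocks might differ. I'll put the monoclonal in a second channel and see what share of rabbit-positive germaria it misses.

I still expect plenty of true loss. To confirm it without Vasa, I'll use Traffic jam for somatic cells and alpha-spectrin for spectrosomes and fusomes. My slide will give rabbit-positive germaria over all germaria scored, name the antibody and explain how I picked the ovaries.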